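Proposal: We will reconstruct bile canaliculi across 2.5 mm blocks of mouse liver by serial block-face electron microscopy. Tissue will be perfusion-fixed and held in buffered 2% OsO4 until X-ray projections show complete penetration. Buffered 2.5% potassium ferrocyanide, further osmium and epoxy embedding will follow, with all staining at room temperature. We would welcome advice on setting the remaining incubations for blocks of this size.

Review: Readers will first ask whether osmium reaches the middle of such dense tissue, but your projections will answer that.

My concern is the soaking of an already stained block in another reactive solution. Its outer shell is treated for nearly the whole incubation and its centre for only the last part. If that solution can release stain, the useful interval has both a lower and an upper bound.

Brain shows both with ferrocyanide. Too little time leaves gradients, whereas osmium loss begins superficially and very prolonged treatment can disintegrate the sample. I suspect, without direct evidence, that liver is similar. Canaliculi could then seem to end wherever membranes fade.

Please determine this incubation independently of osmium's square law. Even for brain, labs dispute the safe duration, so the 17–22 hours plus further osmium that can suit 2 mm blocks is only a guide. Unless you can adopt a validated liver protocol unchanged, budget for pilots at 1.5, 6, 12, 18 and 24 hours, processed identically thereafter. Use electron microscopy to look for surface pallor, pale zones around vessels and weak central membranes, then specify the shortest time that keeps canaliculi traceable from edge to core.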